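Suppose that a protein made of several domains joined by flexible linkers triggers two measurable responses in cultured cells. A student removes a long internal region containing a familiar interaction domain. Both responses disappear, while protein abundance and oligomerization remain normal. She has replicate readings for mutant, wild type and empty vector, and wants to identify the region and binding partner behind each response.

**Question 1. What do her readings establish, and how should she locate the activity?**

They establish only that the mutant is inactive. The responsible element could sit intact beside the deletion, disabled by it, even though the protein accumulates and oligomerizes.

She should delete successive windows of roughly 10 to 25 residues through the region and both flanks, skipping nothing, and then narrow any window that matters. She should also cut one isoform back from either end to obtain the smallest active fragment, tagging the pieces so that their amounts can be compared. Retained activity is (mutant − empty vector)/(wild type − empty vector), measured side by side, with replicates distinguishing partial from absent activity.

An essential internal window favors the original region. If only a flanking window is essential and a fragment containing it acts alone, the flank gets the assignment. If none is essential, she should use fragments to explore redundant elements, spacing and folding.

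**Question 2. If a short linker deletion eliminates both responses, must the linker's sequence be important?**

No, because the deletion also shortens the linker. She should substitute scrambled or unrelated stretches of matching length and measure each response separately. A preserved response probably needs a spacer, whereas a lost response probably depends on the sequence. The two answers may differ. Even failure of every deletion along the linker calls for this test.

**Question 3. When can she accept the map and suggest a partner?**

The required segment must lie inside the smallest active fragment, and replacements must have been tested. She should also check specificity, because fragments can act in normally unresponsive cells. Within compact folds, where cuts may wreck structure, she needs surface substitutions instead.

She can then match candidates' binding sites to the segment and disrupt different contacts with several small mutations, ideally verifying lost binding in her cells. A response that outlasts binding argues against that candidate but does not reveal the real partner.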